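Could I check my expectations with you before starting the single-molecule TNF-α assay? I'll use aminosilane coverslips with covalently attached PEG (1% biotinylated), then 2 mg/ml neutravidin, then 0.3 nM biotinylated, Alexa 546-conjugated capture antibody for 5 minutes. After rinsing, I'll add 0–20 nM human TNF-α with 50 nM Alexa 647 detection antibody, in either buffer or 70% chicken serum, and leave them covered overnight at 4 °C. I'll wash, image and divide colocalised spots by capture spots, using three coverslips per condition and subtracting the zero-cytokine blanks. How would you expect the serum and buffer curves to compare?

Each capture antibody is an individual binding site, and your readout is the fraction of those sites carrying both TNF-α and a fluorescent detection antibody. With so little antibody on the surface, occupancy should depend mainly on cytokine concentration and affinity, and overnight incubation gives binding time to approach equilibrium. The PEG keeps most serum protein off the glass, while washing removes the unbound material before imaging.

I do wonder whether the surface will survive a night in 70% serum. To distort the comparison, serum would have to strip or damage a substantial share of it. But the PEG is covalently attached, and hydrolysis of that layer is slow at 4 °C near neutral pH. Biotin–neutravidin dissociation is also very slow in the cold, so even the free biotin in serum should displace little antibody. IgG is stable in cold serum, and covered Alexa dyes should lose essentially no brightness overnight. Even if a few antibodies did come off, you count the capture spots afterwards, so they would drop out of both the numerator and the denominator. I don't see that changing your curves.

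As for binding itself, chicken TNF-α is too distant from the human protein to be a likely competitor for your antibodies. Serum may add a little nonspecific signal, which its own zero-cytokine blank will subtract. Your 50 nM detection antibody also remains in excess at the highest cytokine concentration.

So I'd expect the two blank-subtracted curves to lie close together. Both should rise roughly linearly at low TNF-α and then flatten as the capture sites fill, with similar midpoints and plateaus. The plateau will probably be below 100%, because not every capture antibody is active and not every complex is detected. I'd go ahead as planned.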